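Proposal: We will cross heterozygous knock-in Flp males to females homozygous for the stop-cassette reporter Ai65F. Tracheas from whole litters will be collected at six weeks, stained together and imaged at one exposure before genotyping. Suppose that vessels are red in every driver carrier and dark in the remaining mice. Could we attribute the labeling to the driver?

Review: The inference depends on a blocked gene staying quiet, and incomplete silencing can produce false positives. Indeed, Ai65F can label tracheal, bladder and gut vessels without Flp, by an unknown route.

To explain your result, however, that background would have to appear whether or not the driver was inherited. Every mouse in this cross has one reporter copy, and the dark littermates supply the same organ, staining and exposure without Flp.

The labeling would therefore be driver-dependent. Proceed as proposed, and interpret it in the usual way, as evidence of current or earlier driver activity in those cells or their ancestors.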